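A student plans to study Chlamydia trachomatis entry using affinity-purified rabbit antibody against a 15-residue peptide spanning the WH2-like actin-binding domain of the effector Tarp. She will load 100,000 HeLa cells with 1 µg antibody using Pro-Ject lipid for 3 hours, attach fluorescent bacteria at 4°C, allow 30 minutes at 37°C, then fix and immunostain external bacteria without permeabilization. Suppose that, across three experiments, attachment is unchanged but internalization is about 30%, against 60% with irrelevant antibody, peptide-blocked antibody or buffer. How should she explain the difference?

Unchanged attachment places the defect after binding, and the staining distinguishes external bacteria from those protected inside cells. Chlamydia injects preformed Tarp into the host cytosol on contact, so antibody delivered beforehand can meet the effector where it acts. Irrelevant antibody and buffer controls argue against a general effect of protein loading, while peptide blocking shows that inhibition requires the antigen-binding sites.

One alternative is that the antibody also binds host WH2 proteins such as WAVE2, which contributes to entry. Peptide blocking would not exclude this, since it would prevent cross-reactive binding too. To halve entry, however, the antibody would have to recognize the native host protein well and neutralize much of its pool. WH2 motifs are loosely conserved, sharing mainly a helical shape and a few actin-contacting residues, whereas antipeptide antibodies generally depend on a more exact sequence. Strong cross-inhibition is therefore much less likely than binding to the intended target. A blot or immunoprecipitation from uninfected HeLa lysate would be a useful supporting check.

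Another question is whether enough antibody gets inside. The dose amounts to roughly 40 million molecules per cell, so even 1% cytosolic delivery should comfortably exceed the Tarp injected by a few bacteria. Uneven delivery would tend to understate the inhibition.

She should explain the difference as antibody binding to the actin-binding domain of translocated Tarp, hindering its binding and nucleation of actin and thus the local remodelling that draws bacteria into the cell. The fall from 60% to 30% supports an important role for this domain in efficient entry, with no detectable role in attachment. The remaining uptake is consistent with incomplete delivery or neutralization and with parallel routes to actin assembly, including Tarp's signalling to Rac and the effector TmeA.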